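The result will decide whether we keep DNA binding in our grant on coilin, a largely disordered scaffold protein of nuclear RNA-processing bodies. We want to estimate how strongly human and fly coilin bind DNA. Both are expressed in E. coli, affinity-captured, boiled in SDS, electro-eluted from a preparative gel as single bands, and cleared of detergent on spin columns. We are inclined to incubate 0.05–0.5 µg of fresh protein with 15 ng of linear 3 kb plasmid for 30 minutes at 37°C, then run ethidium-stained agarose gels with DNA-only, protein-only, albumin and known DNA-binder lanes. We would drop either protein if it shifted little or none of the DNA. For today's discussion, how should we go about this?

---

Fifteen nanograms of a 3 kb plasmid is about 8 femtomoles, while 0.05–0.5 µg of coilin is roughly 0.8–8 picomoles. That gives 100 to 1,000 proteins per plasmid, enough for a visible shift if binding is reasonably strong, and the DNA is detectable with ethidium. Boiling in SDS would threaten a protein that depends on its fold, but largely disordered coilin has less to lose, and detergent removal should free its flexible binding regions. Neither issue is a strong objection.

Purity needs closer thought, because a single protein band says nothing about nucleic acid. Coilin has basic stretches and normally associates with RNA, so it may collect bacterial RNA or DNA during lysis and carry it through affinity capture. Boiling separates the partners without destroying the nucleic acid. Fragments of many lengths then migrate towards the anode alongside SDS-coated protein, and those in the excised slice will be electro-eluted with it. Detergent columns are not designed to remove them, so they can rebind as the SDS leaves.

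Very little would matter. Contamination of just 3% by mass in 0.5 µg of protein equals the entire 15 ng of plasmid, and adding more protein adds competitor in step. A capable binder could therefore shift nothing, and unequal carryover could masquerade as a species difference. Albumin and the known binder would behave normally, while the protein-only lane could look blank because short, dispersed RNA stains weakly.

Masking by bacterial nucleic acid is thus a substantial risk, though not a certainty. Keep the shift assay, but first treat both proteins with RNase and DNase before the preparative gel, which will then separate the nucleases from coilin and protect the plasmid. Also confirm that the final 260/280 nm absorbance ratio is near 0.6, as expected for clean protein. Estimate apparent affinity from the concentration that shifts half the DNA, and drop neither protein unless it still fails once demonstrably clean.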